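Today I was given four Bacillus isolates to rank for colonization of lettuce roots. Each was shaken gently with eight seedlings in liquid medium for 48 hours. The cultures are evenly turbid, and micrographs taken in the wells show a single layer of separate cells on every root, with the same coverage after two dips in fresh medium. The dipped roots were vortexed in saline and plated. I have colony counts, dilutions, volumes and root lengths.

Can I trust counts from dipped roots? They underrate strains whose thick, clumpy biofilms shear off in the rinse, and then I would also measure spread to a sterile seedling. These isolates stay dispersed, though, and their thin coating looks the same after dipping, so ordinary counts will do.

For each root, I will multiply colonies by dilution factor and suspension volume, then divide by plated volume and root length. I will rank the isolates by mean log CFU/mm and report confidence intervals.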